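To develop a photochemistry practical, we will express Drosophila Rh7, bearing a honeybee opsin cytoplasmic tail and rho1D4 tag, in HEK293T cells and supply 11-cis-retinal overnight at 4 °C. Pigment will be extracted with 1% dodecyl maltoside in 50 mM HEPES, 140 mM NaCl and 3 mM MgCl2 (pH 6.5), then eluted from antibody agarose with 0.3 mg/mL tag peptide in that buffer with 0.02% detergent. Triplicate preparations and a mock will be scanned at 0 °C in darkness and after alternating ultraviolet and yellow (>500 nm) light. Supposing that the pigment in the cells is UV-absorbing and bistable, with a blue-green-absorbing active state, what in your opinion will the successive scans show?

What matters is whether the behaviour in cells survives into the cuvette. Removing membrane lipids could destabilise the pigment or its active state, but dodecyl maltoside is mild, peptide elution avoids harsh conditions, and 0.02% remains roughly twice the critical micelle concentration. To spoil the cycling, the active state would have to lose retinal or deprotonate within the minutes between scans. That is unlikely for a bistable opsin at 0 °C and pH 6.5. Purification is more likely to cost some yield, and it helps by removing free retinal that would obscure the UV band.

Spectral overlap could also limit switching, since the active state absorbs some UV and can be driven backwards by it. This gives a photostationary mixture, reducing the size of the change without abolishing it. Light above 500 nm reaches the long-wavelength side of the active band while barely exciting the resting pigment, so the return should be much more complete.

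I would expect the dark scan to show a near-UV band, roughly 350–370 nm, beside the 280 nm protein peak. UV light should lower that band and raise a broad blue-green one, roughly 480–520 nm, which persists in darkness between scans. Yellow light should remove most of the new band and restore nearly the original spectrum. Further alternations should repeat this with little loss, giving approximately mirror-image difference spectra that cross at a common isosbestic point. The mock should show no such changes.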